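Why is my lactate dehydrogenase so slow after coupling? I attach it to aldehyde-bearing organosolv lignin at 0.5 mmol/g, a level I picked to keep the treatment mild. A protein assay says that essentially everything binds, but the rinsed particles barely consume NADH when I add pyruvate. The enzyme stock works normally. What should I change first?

Your mild treatment may be responsible. With few aldehydes, plenty of bare lignin touches the enzyme and probably inactivates it. Raise the density to roughly 1.5 mmol/g. In parallel, add enzyme to particles prequenched with sodium borohydride. If these also take up protein and your activity stays low, mask the surface with a hydrophilic layer such as polyethyleneimine. The hydrophobic explanation is an inference, and enzymes differ, so run your present carrier alongside with identical loading and timing. Judge success by units per gram of rinsed particles.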